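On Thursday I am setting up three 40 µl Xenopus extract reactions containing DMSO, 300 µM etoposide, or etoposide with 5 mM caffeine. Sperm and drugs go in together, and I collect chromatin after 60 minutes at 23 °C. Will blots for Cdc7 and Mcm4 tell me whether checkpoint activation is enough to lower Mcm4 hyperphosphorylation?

Add etoposide about 30 minutes after the sperm, once you can see formed nuclei. Given together with sperm, it traps topoisomerase II on decondensing chromatin, stunts the nuclei and reduces bound Cdc7 independently of the checkpoint. Cdc7 is otherwise in excess, so losing Mcm4 hyperphosphorylation probably takes this side effect plus checkpoint-driven dephosphorylation. Even complete caffeine rescue would therefore not prove that the checkpoint is enough. Results differ among labs, so compare both addition times with and without caffeine, checking nuclear size, Cdc7, Mcm4 and checkpoint activation.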